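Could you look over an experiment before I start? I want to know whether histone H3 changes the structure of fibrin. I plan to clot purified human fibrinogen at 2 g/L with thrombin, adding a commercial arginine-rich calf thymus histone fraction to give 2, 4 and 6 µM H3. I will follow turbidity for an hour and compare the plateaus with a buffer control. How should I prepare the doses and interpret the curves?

Most people would weigh the powder and convert to molarity with H3's molecular mass. Expect that to overstate your dose. By tryptic LC-MS/MS, Merck's arginine-rich fraction, type VIII-S, is mainly H4 and H2 variants with little H3. If short tryptic peptides are being missed, H3's share could be larger than it appears, although the powder would still be a mixture.

Run your lot on 15% SDS-PAGE beside known amounts of purified core histones. Add a quantitative H3 immunoblot where bands overlap, and confirm identities by LC-MS/MS. If other histones are substantial, start by dosing total mass, for example 50–100 mg/L, and call the material mixed core histones. Quote H3 in µM only as its measured mass fraction times total mg/L, divided by 15.3.

Your curves cannot identify the fraction. Turbidity can also rise while fibers thin in this system, so measure diameters by electron microscopy.

Since your question concerns H3, make the 2, 4 and 6 µM series with recombinant H3 and run the fraction beside it.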